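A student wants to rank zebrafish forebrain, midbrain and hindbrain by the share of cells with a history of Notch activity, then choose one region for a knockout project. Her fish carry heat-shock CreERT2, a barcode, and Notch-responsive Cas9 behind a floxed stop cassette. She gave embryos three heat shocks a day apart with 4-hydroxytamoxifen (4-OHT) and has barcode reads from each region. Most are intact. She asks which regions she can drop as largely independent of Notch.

**1. Can these reads rule out a region?**

No. An intact barcode may mean that Cas9 was never unlocked. CreERT2 probably appears only briefly after heating, so three scattered shocks barely outperform one. Even responsive tissue may show only about a fifth edited, where frequent pulses can give around four times that.

**2. How should she induce the next clutch?**

She should heat embryos at 8 hours post-fertilization (37°C, 35 minutes) and leave them overnight in 10 µM 4-OHT at 28.5°C. At 24 hours, each goes into a PCR tube holding 100 µl of that solution. A thermocycler, lid unheated, then delivers 16 rounds of 37°C for 25 minutes and 28.5°C for 45, with fresh drug after round four. Near 48 hours, embryos spend four hours in dishes of drug before washing.

**3. What must she check before ranking?**

Cycling enlarges deletions, so she should retain short products and report unmappable reads by region. Because support for the schedule is limited, she also needs once-shocked siblings, cycled siblings without drug, and survival counts through day six.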